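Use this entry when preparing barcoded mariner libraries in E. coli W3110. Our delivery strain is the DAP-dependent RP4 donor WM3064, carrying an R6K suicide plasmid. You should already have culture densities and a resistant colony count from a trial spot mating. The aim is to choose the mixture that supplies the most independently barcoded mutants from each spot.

Colonies arise when recipients take up the plasmid, acquire an insertion and outlive their contact with donors. Without entry exclusion, that contact continues after transfer, so donor-heavy mixtures can destroy potential mutants.

1. Carry trbK between the transposon ends, with signals for expression in W3110. This matters most, because recipients must make TrbK themselves to limit repeat mating.
2. Remove or methylate EcoKI sites and avoid CRISPR targets, because destroyed DNA offers no protection.
3. Spot triplicates with and without trbK at 1:1, 10:1 and your planned ratio. Match recipient numbers and timing so that yields are comparable.
4. Plate without DAP to eliminate donors, both with and without antibiotic. Divide total recipients by those from a donor-free spot to expose killing.
5. Judge by mutants per spot, because percentages conceal deaths. Cut donor input or contact time if survival stays low.
6. Adjust transposase expression last, then count distinct barcodes, since survival alone does not guarantee diversity.

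Integrated trbK may affect fitness or hinder later RP4 matings. Where that matters, test a backbone copy alongside it, as protection from that position is unproven.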